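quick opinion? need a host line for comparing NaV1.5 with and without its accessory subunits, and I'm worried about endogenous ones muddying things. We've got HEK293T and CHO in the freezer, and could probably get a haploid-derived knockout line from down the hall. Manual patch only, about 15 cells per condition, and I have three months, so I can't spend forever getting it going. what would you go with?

I'd go with CHO. It expresses NaV1.5 well enough, patches easily and is generally considered to have less beta subunit background than HEK293T, which can also carry small native sodium currents. Transfect transiently, keep total DNA constant with empty vector, and put a fluorescent reporter on the beta plasmid. Interleave conditions across at least three transfections, and reduce external sodium if currents exceed a few nanoamps.

The knockout is better if your claim depends on having no endogenous beta subunits, since CHO can't guarantee that. Those cells can be small and fragile, so confirm which genes are deleted and give them a two-week trial alongside CHO, ideally with your neighbours' protocol. If it's BeHAPe, fresh medium and trituration cause blebs that spoil seals, so replate gently through a 10 µm mesh in conditioned medium, started over a week ahead. I'd keep HEK293T as the fallback for poor expression.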